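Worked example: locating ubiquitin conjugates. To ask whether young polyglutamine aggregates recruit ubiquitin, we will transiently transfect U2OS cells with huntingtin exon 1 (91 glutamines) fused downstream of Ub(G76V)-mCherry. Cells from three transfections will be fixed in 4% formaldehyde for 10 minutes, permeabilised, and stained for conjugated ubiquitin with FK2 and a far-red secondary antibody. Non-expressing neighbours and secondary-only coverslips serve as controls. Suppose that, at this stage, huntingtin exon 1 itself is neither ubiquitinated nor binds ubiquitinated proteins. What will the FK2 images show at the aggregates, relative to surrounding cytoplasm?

FK2 recognises conjugated ubiquitin regardless of which protein carries it, so we need to consider the whole fusion. Ordinary N-terminal ubiquitin is promptly removed by deubiquitinases, but G76V blocks that cleavage. The retained ubiquitin is a ubiquitin-fusion degradation signal, on which the cell builds chains, notably through lysines 29 and 48. Your construct can therefore be polyubiquitinated even if huntingtin exon 1 never is.

The main risk is that polyglutamine aggregation concentrates these tag-borne conjugates. For that to be negligible, the aggregating molecules would have to lack nearly all FK2-reactive ubiquitin. That is unlikely, since each is made with an uncleavable ubiquitin designed to attract chains. Proteasomes will remove much of the soluble fusion and deubiquitinases will trim some chains, but aggregates concentrate protein so strongly that even a modest modified fraction should stand out. Neither control reveals this, because neighbours lack the construct and secondary-only coverslips cannot show where real FK2 epitopes came from.

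Poor antibody penetration could weaken staining in compact cores. It is less of a concern for young aggregates, and would more likely give a bright rim than erase the signal.

Expect FK2 to be enriched at the mCherry aggregates relative to surrounding cytoplasm, as bright spots or rings, even under your supposition. That signal would come from the ubiquitinated tag and would not show that polyglutamine aggregates recruit ubiquitin. To ask that question, use mCherry-huntingtin exon 1 Q91 without Ub(G76V), comparing aggregates of similar age and size and keeping the present fusion as a positive control. If your supposition holds, young aggregates of the simpler construct should show no FK2 enrichment.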